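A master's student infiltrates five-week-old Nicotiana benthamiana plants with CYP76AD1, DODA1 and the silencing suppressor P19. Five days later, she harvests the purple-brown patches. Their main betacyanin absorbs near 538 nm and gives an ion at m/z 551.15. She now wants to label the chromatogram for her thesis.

Question 1. Which compound should she expect?

Answer. She should expect gomphrenin I. With no glucosyltransferase supplied, a leaf enzyme probably glucosylates betanidin at position 6, whereas betanin requires position 5.

Question 2. Why can't her measurements decide?

Answer. The two isomers share that mass and have nearly the same absorbance maximum.

Question 3. What would justify a label?

Answer. Since prior evidence is sparse, she should resolve gomphrenin I and betanin standards on C18, compare retention times and spike each separately. The correct standard enlarges her peak without splitting it.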